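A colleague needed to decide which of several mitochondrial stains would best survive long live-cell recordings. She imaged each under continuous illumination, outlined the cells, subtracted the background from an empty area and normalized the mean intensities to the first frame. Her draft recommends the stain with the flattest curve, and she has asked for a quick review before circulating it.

Curves like these collect fluorescence from everywhere in the cell. As light damages mitochondria, some stains escape into the endoplasmic reticulum and keep glowing, so the flattest curve may belong to the leakiest stain. Subtracting empty background cannot correct that.

She should threshold the mitochondria afresh in every frame, check that the masks exclude reticulum, and measure the mean inside them. After subtracting background and dividing by the first frame's corrected value, she should plot this beside her existing curve and rank by mitochondrial signal. Off-target staining and swelling need separate scores.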